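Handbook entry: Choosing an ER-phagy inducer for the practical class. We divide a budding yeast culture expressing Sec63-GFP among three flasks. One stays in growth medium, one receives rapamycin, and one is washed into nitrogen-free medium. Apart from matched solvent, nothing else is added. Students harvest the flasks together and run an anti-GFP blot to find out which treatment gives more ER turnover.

1. Check what the cells received. DTT can inhibit the vacuolar proteolysis that frees GFP, so ranking it against starvation in this yeast would require imaging vacuolar delivery. These flasks contain no DTT, so use the blot as usual.
2. Measure both bands on an unsaturated exposure, because saturation distorts their ratio.
3. Calculate free GFP / (free GFP + full-length protein), and subtract the untreated value to remove basal turnover.
4. Choose the treatment that scores higher across independent cultures, since single flasks vary.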